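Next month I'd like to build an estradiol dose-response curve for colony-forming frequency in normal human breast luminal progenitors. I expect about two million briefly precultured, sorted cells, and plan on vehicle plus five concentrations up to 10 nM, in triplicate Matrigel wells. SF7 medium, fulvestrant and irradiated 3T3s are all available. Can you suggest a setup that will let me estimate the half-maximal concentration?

Run the whole curve on densely seeded progenitors with no feeders in the gels. Expect about a doubling at 10 nM. Feeders would nearly double your zero-dose value and leave very little rise to fit.

Seed 50,000 cells onto 50 µL of polymerized, growth factor-reduced Matrigel in 96-well format, excluding phenol red throughout. Give seven days of SF7 with 100 µg/mL bovine pituitary extract, then seven of SF7 with your doses and matched ethanol. Include 10 nM estradiol plus 500 nM fulvestrant. Dissociate into identical colony assays, where your 3T3s are welcome.

As labs report different outcomes, duplicate the vehicle and top-dose wells with 200,000 feeders added and progenitor numbers unchanged. A higher floor and a reduced fold rise reveal masking.

Leftover gels can serve for qPCR after 48 hours in estrogen-depleted medium. PGR, GREB1, H19 and ESR1 make an opening panel, though unvalidated in this format. Sample 24 hours into treatment, and perhaps at seven days. Even if PGR and TFF1 don't budge, carry on and fit colonies per epithelial cell plated against dose.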